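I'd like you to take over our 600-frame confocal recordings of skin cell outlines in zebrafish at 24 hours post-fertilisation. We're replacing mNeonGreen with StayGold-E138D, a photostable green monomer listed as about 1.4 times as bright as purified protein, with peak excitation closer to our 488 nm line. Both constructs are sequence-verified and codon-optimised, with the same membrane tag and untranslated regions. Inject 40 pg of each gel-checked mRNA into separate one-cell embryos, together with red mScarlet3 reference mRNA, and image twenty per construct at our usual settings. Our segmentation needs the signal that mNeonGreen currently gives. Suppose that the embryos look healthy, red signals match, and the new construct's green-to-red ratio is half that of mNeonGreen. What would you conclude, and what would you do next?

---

The listed brightness describes fully matured, purified protein, excited at its peak and with all its emission counted. An embryo recording also depends on how much protein folds and survives, and on which wavelengths the microscope collects. With better excitation at 488 nm, the expected advantage exceeds 1.4, so a ratio of one half is at least a threefold shortfall.

Poor injection is unlikely because the red signals match. Checked sequences, intact mRNAs and shared untranslated regions make a construct fault unlikely, and healthy embryos argue against toxicity. Slow maturation alone is a weak explanation after a day, although incomplete folding or faster turnover of this monomer in fish remains plausible. The red reference cannot report on either.

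The usual settings deserve attention because they were chosen for mNeonGreen. From knowledge of these proteins, mNeonGreen emits maximally near 517 nm and StayGold near 505 nm. A window starting at 510 nm would discard StayGold's peak, while one starting near 495 nm would lose little. Clipping could therefore contribute, but probably cannot explain the whole gap. Some real deficit in fluorescent protein is likely.

That need not defeat the replacement, whose purpose is to sustain signal for 600 frames. Below saturation, doubling excitation roughly doubles the signal, and StayGold's resistance to bleaching should leave room for that. Its photostability does not protect the cells from light, however, so damage is the remaining risk. More mRNA would be a less predictable remedy, since it also raises the load of membrane-tagged protein.

The conclusion, held with good confidence, is that this construct delivers half the signal under these settings, with the cause unresolved. The next step is to bring the detection edge as close to the laser as the optics allow, then raise the power until the starting signal matches mNeonGreen. One full 600-frame comparison should decide the matter. StayGold is adopted if segmentation holds to the last frame and the cells behave normally, and otherwise mNeonGreen stays.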